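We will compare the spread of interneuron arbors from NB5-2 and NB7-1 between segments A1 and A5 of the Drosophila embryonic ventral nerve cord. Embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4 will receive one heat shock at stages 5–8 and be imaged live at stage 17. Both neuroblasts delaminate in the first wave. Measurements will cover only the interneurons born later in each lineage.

The single early shock is appropriate for this analysis. Such a shock falls short when a study needs the six late-delaminating lineages (NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4), which call for a separate stage 11 cohort. Clones from early neuroblasts also usually omit their first-born cells. Our two targets delaminate early, and our measurements concern their later progeny, so neither limitation affects the result.

Eggs will be collected for one hour, aged for 2.5 hours at 25°C, and shocked on sealed plates for 28 minutes in a 37°C bath. They will then spend 16–18 hours at 14.5°C and 5.5 hours at 25°C before imaging.

We will assign clones by comparing cell body positions and projections with DiI reference lineages, using the default GFP as a guide to the anatomy. Absence of first-born cells will not be grounds for exclusion. For each lineage, we will measure the anteroposterior extent of the interneuron arbor and compare segments, accounting for clones that share an embryo. The study will proceed with one cohort.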